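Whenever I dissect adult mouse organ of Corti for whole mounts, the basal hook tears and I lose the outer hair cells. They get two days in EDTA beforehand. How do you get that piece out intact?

Most likely the hook is still tethered to incompletely softened bone and tears when you pull. Two days of EDTA is often enough, but the dense base softens last. Press beside the round window with forceps: it should dent without any crunch.

1. If it is gritty, improve the decalcification. Trim surrounding bone, remove the stapes, open the apex and rock in several millilitres of 10% EDTA, pH 7.4, at room temperature. Change it daily and allow another day or two.
2. If it is soft but tears as you lift, the problem is traction. Separate the basal turn from the rest with fine spring scissors, leaving the vestibular bone as a handle. Working under PBS, cut the hook free with its lateral wall and spiral lamina still attached, and hold only the modiolar side. Divide it into two short pieces, because it twists and won't flatten whole.
3. If the outer rows leave with the lateral wall, you are trimming too close or peeling. Snip the ligament away in small bites, or press down with a scalpel blade, leaving a narrow rim. Leave the tectorial membrane unless it obstructs imaging.
4. If the epithelium is mushy or flakes off, suspect fixation. Gently perfuse fresh 4% paraformaldehyde through the windows immediately after collection, then fix for two hours at room temperature.

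For the next attempt, I'd add a day of EDTA and stain with the ligament attached, doing the final trim just before mounting. Transfer pieces with a small spoon and use a coverslip spacer. If it still tears, clear the intact base and image it in place.

Check the gaps with phalloidin too. Supporting cell scars mean the hair cells died in life, which is common in the hook of C57BL/6 mice by a few months of age.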